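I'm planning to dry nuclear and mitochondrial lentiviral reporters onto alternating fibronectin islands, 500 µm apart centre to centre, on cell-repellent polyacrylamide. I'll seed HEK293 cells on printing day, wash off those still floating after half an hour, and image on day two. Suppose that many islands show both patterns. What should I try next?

Most people would blame overgrowth, but you image well before the loose mounds of day four.

Look instead at the washing of something barely stuck down. A grip that suffices in still liquid can fail in moving liquid, and the result then passes for biology. Slices of aerogel implant come off ordinary adhesive slides during staining, possibly through poor contact, leaving gaps that resemble resorption.

Your wash may carry vector, or newly settled cells bearing it, to the next island. That route is unproven, but it would make correctly targeted reporters seem mislocalised.

Try less handling, because rinses before or after seeding can increase mixing on these arrays. Seed the unrinsed print at about 40% confluence, rest it for 30 minutes at room temperature, and carry it smoothly to the incubator without changing the medium. Leave the floaters, since the repellent gel already confines growth.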